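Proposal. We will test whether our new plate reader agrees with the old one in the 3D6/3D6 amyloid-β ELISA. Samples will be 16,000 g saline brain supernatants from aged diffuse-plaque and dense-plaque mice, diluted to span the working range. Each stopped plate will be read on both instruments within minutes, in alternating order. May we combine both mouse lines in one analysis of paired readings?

Review. Colour drift is the obvious concern, but prompt readings in alternating order deal with it.

Less obviously, these samples come through a cleanup that treats their sources unequally, which can distort comparisons of content. Fibrous prefilters similarly deplete water samples of small cells, probably by entangling them. Here, diffuse plaque fragments probably survive the spin while dense cores sediment, so the ranking of lines can reverse at 100,000 g.

That may well affect these extracts, but it matters only if you draw conclusions about the brains. Your comparison is between two readings of one well, and whatever produced its colour is identical for both instruments.

Combine the lines and keep the preparation. Plot each well's difference against its mean, and judge the bias and limits of agreement against your usual tolerance.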